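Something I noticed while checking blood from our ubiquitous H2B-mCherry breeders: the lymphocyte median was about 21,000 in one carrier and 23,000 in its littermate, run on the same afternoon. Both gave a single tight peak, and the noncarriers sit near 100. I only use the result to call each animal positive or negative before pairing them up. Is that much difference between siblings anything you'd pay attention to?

No, both are clear carriers, so go ahead and pair them. They differ by about 10 percent, which is ordinary variation between animals and sample preparations, even on the same afternoon. Each is about 200 times brighter than your noncarriers, and a single tight peak is just what you want from a ubiquitous reporter. If one were homozygous and the other hemizygous, you'd expect something closer to a twofold difference.

For routine calls, keep a known noncarrier in each run, use the same saved settings and put the cutoff well inside the gap. Around 1,000 to 2,000 would work with your current numbers. It's handy to jot the median beside each animal's ID, since that gives you a normal range for the line with almost no extra work.

I'd only look twice if a carrier showed a split or very broad peak, a sizable negative lymphocyte fraction, or a median around half or double that of the other carriers that day. In that case, repeat the bleed, and if the pattern holds, choose a sibling with the usual profile as your breeder, since silencing or a different copy number could carry into the next generation.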